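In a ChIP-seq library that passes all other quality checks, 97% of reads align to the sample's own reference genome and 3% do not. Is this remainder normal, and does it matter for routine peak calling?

Yes, that's normal. A 97% alignment rate is very good for ChIP-seq, and the remaining 3% doesn't matter for routine peak calling, because peak callers use only aligned reads.

The remainder is usually a mixture of:

- Low-quality reads and adapter sequence.
- Sequence missing from the reference or differing from it, often around repeats.
- Traces of microbial DNA or PhiX.

There's no need to investigate or loosen the alignment settings. Apply your usual duplicate handling, mapping quality filter (MAPQ 20 to 30 is common) and blacklist, if one exists, then call peaks against the matched control. Those filters will often remove more than 3%, which is also expected, so report the number of usable reads left afterwards.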